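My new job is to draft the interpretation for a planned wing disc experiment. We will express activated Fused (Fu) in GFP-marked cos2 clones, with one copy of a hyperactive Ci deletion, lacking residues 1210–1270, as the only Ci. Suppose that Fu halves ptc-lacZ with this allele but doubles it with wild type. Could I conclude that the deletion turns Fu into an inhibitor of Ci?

That sentence would credit one mutation with a result obtained in a double mutant. When a protein and its partner are both altered, the behaviour may belong only to the combination. Here the deletion removes the Fu site S1230 and the clones remove Cos2, so I could be calling Fu an inhibitor of a protein that it normally activates.

The supposed result fits a known, unexplained pattern. Without Cos2, Fu stimulates intact Ci but often inhibits variants missing a site cluster, including hyperactive ones that it stimulates strongly when Cos2 is there. I could claim only that Fu lowers this allele's output in cos2 clones. Before saying more, I need smo and smo cos2 clones, each with and without Fu, and a comparison of the normal border with and without Fu kinase activity.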